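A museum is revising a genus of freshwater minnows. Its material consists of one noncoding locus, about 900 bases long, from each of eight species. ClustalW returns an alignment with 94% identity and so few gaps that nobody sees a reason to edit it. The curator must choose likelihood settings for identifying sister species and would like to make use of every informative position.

Choose the treatment of gaps by asking where the alignment came from and what the tree is for. With ClustalW columns and a question about sister species, begin with gaps as missing data.

The appeal of an indel likelihood depends on correct homology. Even among close relatives, the aligner collapses separate columns, and the model then reads those artefacts as ancestry. This can turn a substantial advantage into a slight handicap for topology, although a benefit on scores that include relative branch lengths may remain.

Because the handicap is small and imprecisely known, test it when the decision matters. Simulate families on known trees, remove their gaps, and realign them with the museum's settings. Adjust the simulation until the realigned families resemble the minnow data in identity and gap content. Apply both treatments to the true and realigned versions, and record how often each recovers the correct topology. Calculate 100 × (indel − missing) / max(indel, missing), and bootstrap over the simulated trees for an interval. Let the realigned value decide, with negative values favouring missing data. The true-alignment value describes an input the museum does not have.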